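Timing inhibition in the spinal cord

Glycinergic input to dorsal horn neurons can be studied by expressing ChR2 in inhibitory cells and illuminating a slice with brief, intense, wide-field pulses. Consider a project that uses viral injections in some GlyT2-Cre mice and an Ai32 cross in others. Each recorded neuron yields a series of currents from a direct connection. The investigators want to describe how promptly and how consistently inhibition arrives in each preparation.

Promptness and consistency require separate predictions. Expect that the cross may respond later, but expect similarly low jitter in both preparations. Weaker expression probably lengthens the approach to spike threshold, while intense light still produces a dependable spike. Because the added time recurs on each trial, it drops out of the spread: SD(L + c) = SD(L). Assuming that the slower preparation must also be noisier therefore overstates its jitter.

Use identical illumination and temperature in both groups. Measure L from the start of the pulse to the start of the current in each unaveraged trace, and check for drift over time. Calculate a mean and standard deviation for every neuron, then compare each measure between groups with a Mann–Whitney test and confidence interval. Report latencies by preparation, and do not treat the delay alone as evidence of an intervening synapse.

Support for this pattern comes from a single brain pathway, so confirm it in pilot spinal recordings. If onsets scatter or responses fail, vary the light power to check whether stimulation is marginal.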